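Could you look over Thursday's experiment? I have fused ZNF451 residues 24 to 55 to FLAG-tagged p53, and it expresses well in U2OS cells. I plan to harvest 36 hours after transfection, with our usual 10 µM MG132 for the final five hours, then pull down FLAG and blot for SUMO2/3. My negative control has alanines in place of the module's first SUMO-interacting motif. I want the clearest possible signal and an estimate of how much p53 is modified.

Drop the MG132 from your main samples. Although meant to protect conjugates, it can lower modification by this module, probably because SUMO2/3 gets trapped on other proteins and the free pool shrinks. Also mutate the second SUMO-interacting motif in your control, since a single mutant can still work in cells.

Transfect the fusion, the double mutant, unfused p53 and a noncleavable linear p53-SUMO2 standard. Give an extra fusion well 5 µM ML792 for four hours, which should erase real conjugates. Lyse cold with protease inhibitors and 20 mM N-ethylmaleimide, pull down FLAG, and probe for FLAG and SUMO2/3.

For each lane, calculate R as SUMO2/3 signal over FLAG signal. Your fusion's R divided by the standard's R approximates the modified fraction, though several SUMOs on one molecule will inflate it.

Evidence for the MG132 effect is narrow and labs' results differ, so run one vehicle and MG132 pair in your U2OS cells. Bring the drug back only if it clearly improves the signal.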